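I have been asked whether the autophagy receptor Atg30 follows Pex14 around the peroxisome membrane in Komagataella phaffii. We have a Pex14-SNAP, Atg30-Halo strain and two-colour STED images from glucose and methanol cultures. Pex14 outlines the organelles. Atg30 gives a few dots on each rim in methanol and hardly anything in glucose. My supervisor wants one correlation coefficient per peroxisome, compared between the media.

Those dots locate Atg30, but I doubt they make a usable profile. Tags label only some molecules, and each STED spot samples few of them, so chance largely decides where dots appear. That pulls r towards zero, and higher expression in methanol could masquerade as closer colocalisation.

I need a different strain. Halo usually labels more densely than SNAP, so it goes on Pex14, which I will image by STED with silicon rhodamine. Atg30 gets GFP, recorded confocally before the STED scan. This preference rests on observed signal quality rather than a measured bias, so I will pilot it in glucose, keeping the old strain to confirm location.

After checking registration, I will trace each Pex14 contour, sample both channels along it and calculate Pearson's r. I will report the values alongside Atg30 intensity and circularly shifted controls, matching growth time and organelle size. I will also compare exposed membrane with contacts, where adjacent membranes can inflate r.

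My answer will hold at roughly 250 nm resolution. Near-zero values from dim or tiny peroxisomes will not establish independence.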